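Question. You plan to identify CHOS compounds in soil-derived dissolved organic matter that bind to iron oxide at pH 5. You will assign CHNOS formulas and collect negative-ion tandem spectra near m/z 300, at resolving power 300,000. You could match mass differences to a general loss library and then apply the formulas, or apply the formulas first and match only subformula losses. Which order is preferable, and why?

Model answer. Each identity depends on a single measurement, which merges any species that it cannot separate. In polyploid plants, for example, a PCR product from a related locus can be mistaken for an intact target of equal size. Here, ions within about 1 mDa merge, so another compound's binding could be credited to a sulfur compound.

Matching should come first. A symmetrical peak with a unique CHOS formula may also hold ions containing P, Cl or F, whose telltale losses a subformula filter would erase. Include those elements in the library, match measured differences within ±0.2 mDa, and compare formula-contradicting matches with decoys. Flag peaks with a recurring excess, and reassign them with the additional elements before interpreting their binding.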